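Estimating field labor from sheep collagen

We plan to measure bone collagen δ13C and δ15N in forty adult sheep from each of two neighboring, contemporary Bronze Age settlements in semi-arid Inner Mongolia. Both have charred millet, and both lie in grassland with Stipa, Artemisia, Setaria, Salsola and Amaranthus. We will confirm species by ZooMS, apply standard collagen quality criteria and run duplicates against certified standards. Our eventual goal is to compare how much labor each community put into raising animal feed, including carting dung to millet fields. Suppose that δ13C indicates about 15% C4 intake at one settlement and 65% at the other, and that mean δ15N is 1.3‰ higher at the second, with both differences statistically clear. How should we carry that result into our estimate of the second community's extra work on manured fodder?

Your plant list includes three wild sources of C4 carbon. Setaria and Amaranthus are C4, as are most steppe Salsola, and bulk collagen δ13C cannot separate them from millet. A flock grazing saline flats, fallow plots or weedy ground around its pens could take in a great deal of C4 without anyone growing feed. Charred millet at both settlements shows that the crop was available, but not that sheep ate it.

The measurements themselves worry me little. ZooMS deals with goats being mistaken for sheep, your quality criteria and standards make degradation or instrument error unlikely, and using adults largely removes the nursing signal. Neighboring, contemporary sites should also share a climate. I would accept that the flocks ate differently.

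It is tempting to let nitrogen settle the cause, since manuring raises plant δ15N. However, Salsola and Amaranthus often thrive on dry, saline or dung-rich soils, where loss of light nitrogen can leave plants enriched too. Grazing there could raise both isotope values together. Even if dung is responsible, sheep may have dropped it themselves. The size of the shift does not help either. If the extra fifty percentage points of C4 intake account for it, those plants need only be about 2.6‰ above the forage they replaced, assuming similar protein content. That is plausible for either manured millet or wild plants.

Nor would proof of millet eating give you labor. Sheep turned onto stubble eat millet and manure the field with no cutting or carting, while a community storing C3 hay could work very hard and show little C4 signal. The same pair of results is therefore compatible with the second community doing more work, the same amount or less. I am confident of that ambiguity, though I cannot say which history is true, and more sheep would not resolve it.

I would not carry this result into the labor estimate as a quantity, or even as a direction. Report substantially greater C4 intake and modestly higher δ15N at the second settlement, with manured fodder as one possible explanation. Let the labor comparison wait for independent evidence of the work itself, such as stored fodder or pen waste moved onto fields.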